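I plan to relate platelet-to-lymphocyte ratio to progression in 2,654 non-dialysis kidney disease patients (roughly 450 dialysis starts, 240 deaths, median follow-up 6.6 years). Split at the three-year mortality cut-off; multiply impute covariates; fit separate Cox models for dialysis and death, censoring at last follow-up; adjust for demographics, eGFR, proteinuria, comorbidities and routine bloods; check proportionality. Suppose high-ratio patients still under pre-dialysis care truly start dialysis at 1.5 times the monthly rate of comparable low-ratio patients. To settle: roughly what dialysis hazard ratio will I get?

At each dialysis start, Cox compares the patient who starts with everyone still alive, followed and dialysis-free. Patients who die leave that risk set, so the model estimates the cause-specific hazard. Could extra deaths among high-ratio patients distort it? They would reduce the proportion ever reaching dialysis, but the supposed 1.5 is a rate among those still under pre-dialysis care, exactly what this model measures. Mortality after dialysis never enters it.

I should therefore get a hazard ratio of about 1.5. With 450 starts and reasonably balanced groups, the log-scale standard error is roughly 0.1, giving a 95% interval of roughly 1.2 to 1.8.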